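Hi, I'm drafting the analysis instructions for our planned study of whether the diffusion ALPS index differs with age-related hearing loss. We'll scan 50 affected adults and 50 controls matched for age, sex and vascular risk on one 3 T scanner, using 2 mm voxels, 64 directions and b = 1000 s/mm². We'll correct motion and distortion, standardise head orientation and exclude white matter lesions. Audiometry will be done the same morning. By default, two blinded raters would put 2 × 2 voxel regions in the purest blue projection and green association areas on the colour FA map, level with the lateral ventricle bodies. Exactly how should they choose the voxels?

The ALPS index divides left-right diffusivity in the projection and association regions by diffusivity along the other axis perpendicular to each tract. Perivascular water may raise the numerator, but so will any axons running left to right. Voxel selection therefore has to address both contributions.

Motion, head tilt and lesions could distort the ratio, but the protocol handles these, and matching limits confounding by age and vascular risk. Blinding prevents raters from favouring a group. None of these measures removes crossing fibres, and neither does choosing the purest colour. Colour shows only the tensor's principal direction, so a voxel can remain pure blue while containing a substantial minority of callosal fibres. Green voxels can likewise contain fibres heading laterally towards cortex. Since perivascular spaces occupy a small fraction of white matter, even a modest crossing population could outweigh them. Hearing loss may plausibly alter these axons, producing a group difference with no change in perivascular fluid.

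Sixty-four directions at b = 1000 s/mm² allow a crossing-fibre model to detect substantial secondary populations, although weak ones and fanning will escape it. Screening each participant separately could, however, select different anatomy in the two groups, so locations should be fixed from the pooled sample.

The raters should therefore use colour only to identify the tracts. Fit a ball-and-sticks model in every participant and average the secondary-fibre fractions in a study template, without group labels. At the level of the ventricle bodies, choose in each hemisphere the 2 × 2 block in each tract with the lowest secondary fraction, keeping the pair on the same left-right line and the principal directions aligned with the expected axes. Transfer these blocks to native space, where raters confirm that they avoid CSF, cortex and lesions. Report the remaining secondary fraction by group, because an ALPS difference that tracks it could well be axonal, and even one that does not is not specifically perivascular.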